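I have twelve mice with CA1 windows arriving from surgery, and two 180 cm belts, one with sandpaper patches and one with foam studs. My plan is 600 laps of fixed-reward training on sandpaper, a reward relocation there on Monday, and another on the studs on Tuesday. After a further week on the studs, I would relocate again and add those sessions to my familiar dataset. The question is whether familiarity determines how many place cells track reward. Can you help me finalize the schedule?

Keep that last week's data separate, because they are your decisive test. Tuesday's belt is both novel and second. In a second environment with the same task, CA1 can become mostly goal-referenced and remain so despite equal training. Pooling would hide that.

1. Start half the mice on each belt, and finish the baseline relocation before they touch the other.
2. Test belt two on first exposure and again after 600 laps there.
3. Leave some mice on belt one and retest them on the same dates, since time and repeated relocations could also change coding.

For each test, record 100 laps on either side of a 90 cm move. Among cells reliable in both blocks, count circular peak shifts up to about 15 cm as space-referenced, those of about 75 cm or more as goal-referenced, and the rest as intermediate.

If each mouse's goal fraction falls toward baseline, novelty is supported. If it stays high while controls hold steady, history is supported. The lasting bias comes from a single tactile-belt study and other labs' findings are mixed, so treat it as something to check.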